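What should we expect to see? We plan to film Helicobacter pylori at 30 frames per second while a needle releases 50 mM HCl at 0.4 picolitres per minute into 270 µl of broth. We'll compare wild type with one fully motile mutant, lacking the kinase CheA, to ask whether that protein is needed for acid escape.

Best answer: A lone deletion scored by overall behaviour can look harmless if another route delivers the same behaviour. Acid receptors in this species can hide one another that way, so testing them takes combined deletions.

Such masking needs a path around the missing protein, however, and the chemoreceptors all signal through CheA. Your tiny source also leaves bulk pH unchanged, avoiding the chamber-wide acidification that probably makes bolus assays blame the wrong receptor.

Expect wild type to clear from the tip in roughly ten seconds, while the mutant stays evenly spread. Go ahead with these two strains, record at least three movies each, and read failure to clear as a requirement for CheA.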